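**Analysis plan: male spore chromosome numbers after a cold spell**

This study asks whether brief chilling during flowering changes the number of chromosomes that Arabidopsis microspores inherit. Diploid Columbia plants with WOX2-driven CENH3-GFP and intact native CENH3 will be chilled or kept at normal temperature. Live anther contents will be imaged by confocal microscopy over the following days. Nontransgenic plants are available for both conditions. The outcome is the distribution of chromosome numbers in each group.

**Eligibility.** Only late uninucleate microspores will be scored, identified by enlargement, vacuolation and a single decondensed nucleus. Sampling will wait until cells chilled during meiosis reach this stage. Immediate scoring would precede reporter expression and capture the autofluorescent dot that mimics a centromere in meiocytes, tetrads and spores until the mid-uninucleate stage. Cells with doublets and all later pollen will be excluded because division, diffuse labeling and condensation obscure counts.

**Validation.** Findings from other laboratories are inconsistent, so the analyst must first image reporter and nontransgenic bud series under identical conditions. Scoring will proceed only where the nontransgenic dot is absent and reporter dots are distinct.

**Measurement.** Each group will supply three replicates of at least 100 spores, counted through whole-nucleus z-stacks. Exceptionally bright or large dots will be logged as probable mergers.

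**Interpretation.** Complete distributions will be compared with unchilled controls, where undercounts should affect one or two spores in ten. More than five dots will indicate gain, and ten or slightly fewer will indicate probable nonreduction. Losses will require confirmation by meiosis II spreads and tetrad micronuclei.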